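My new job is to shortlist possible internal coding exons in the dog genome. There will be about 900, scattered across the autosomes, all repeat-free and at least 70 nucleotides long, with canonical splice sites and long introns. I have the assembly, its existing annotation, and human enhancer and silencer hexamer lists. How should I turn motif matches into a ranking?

Each candidate is cut from a larger material whose composition changes from place to place. A sample inherits its locality's character, so a good absolute value may say little about the sample itself.

In humans, this makes exon-only counting flatter pseudo-exons in favourable regions and undersell real exons elsewhere. I suspect my dog shortlist would go wrong the same way, though the evidence is human.

I'll try scoring each against its own introns, separately for each list: (De − Di) / max(De, Di). De is motif coverage in the exon, trimmed by 3 nucleotides per end. Di is coverage in two pooled 100-nucleotide flanks, omitting 20 nucleotides before the exon and 6 after. First I'll run annotated dog exons and repeat-free pseudo-exons. If the method transfers, exons should score positive for enhancers and negative for silencers, with pseudo-exons near zero. I'll adopt it if it beats exon-only coverage on held-out examples.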